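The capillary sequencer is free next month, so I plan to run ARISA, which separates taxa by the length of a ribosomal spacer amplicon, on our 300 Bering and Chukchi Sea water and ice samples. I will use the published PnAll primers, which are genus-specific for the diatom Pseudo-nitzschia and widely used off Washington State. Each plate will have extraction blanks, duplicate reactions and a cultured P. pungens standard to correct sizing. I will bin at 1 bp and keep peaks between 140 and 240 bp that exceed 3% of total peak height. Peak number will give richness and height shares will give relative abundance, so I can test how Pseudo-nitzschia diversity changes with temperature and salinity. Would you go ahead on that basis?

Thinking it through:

A peak tells me only that something amplified at a given length, so everything depends on what these primers meet in the Bering and Chukchi Seas. Their specificity is a property of the community in which they are used. Moving north and into ice changes that community, and Fragilariopsis, a very close relative of Pseudo-nitzschia, can be abundant there. Close relatives are the organisms most likely to share primer sites.

Would a mismatch or two protect the assay? It might slow the first copying step, but subsequent products carry the primer's own sequence and amplify efficiently. A relative that is a hundred times more abundant and initially primes a hundredth as well could give a peak as tall as the target's. If it falls between 140 and 240 bp, it adds false richness and could push real peaks below the 3% cutoff. Because ice-associated diatoms track cold water and melt, that error would follow temperature and salinity and could look like the very relationship being sought. Blanks would stay clean, duplicates would agree, and the P. pungens standard would size correctly.

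Sizing drift across 300 samples worries me less, since the standard on every plate and the duplicates should expose shifts between bins. Ribosomal copy number varies among species, so height shares describe amplicons rather than cells, but they remain a usable comparative index. Species can also share a length, which makes peak number an approximate measure of richness. Neither limitation is as damaging as counting another genus.

I would hold off on the full run until PnAll amplicons have been sequenced from perhaps twenty samples spanning ice, water and the temperature and salinity extremes. I think off-target amplification is a substantial risk, although I cannot be sure it occurs. Then use the sequencer slot, calculating richness and shares only from lengths confirmed as Pseudo-nitzschia, with the cutoff recalculated on those peaks and any lengths shared with other genera treated as unresolved.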